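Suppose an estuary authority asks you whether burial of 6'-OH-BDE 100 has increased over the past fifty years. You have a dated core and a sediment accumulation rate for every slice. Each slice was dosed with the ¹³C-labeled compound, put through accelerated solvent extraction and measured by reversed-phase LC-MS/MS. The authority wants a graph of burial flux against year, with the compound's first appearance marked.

Most of you would integrate the peak matching the standard, calculate concentration and multiply by accumulation rate. But your first appearance could then be too recent. Native compound and label both transform into an unidentified OH-pentaBDE that comes off slightly earlier, and this extraction boosts the transformation. In a weak slice, the remaining parent may fall below detection. No internal standard can rescue a peak you cannot measure.

So compare an extracted spike with a solvent standard to learn the spacing. Find both peaks in each injection's labeled channel, because the mud shifts retention. Accept native peaks that line up and have the confirmation transition, including a product standing alone, which you flag.

Now comes the crucial move. Add the two native areas, add the two labeled areas, and only then divide. Calibrate that same way, multiply the calibrated ratio by label added per dry gram, and multiply by dry mass accumulation rate for flux.

Similar response is still an assumption, and your fluxes could be almost twofold low. Check native spikes at several depths before trusting a trend.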